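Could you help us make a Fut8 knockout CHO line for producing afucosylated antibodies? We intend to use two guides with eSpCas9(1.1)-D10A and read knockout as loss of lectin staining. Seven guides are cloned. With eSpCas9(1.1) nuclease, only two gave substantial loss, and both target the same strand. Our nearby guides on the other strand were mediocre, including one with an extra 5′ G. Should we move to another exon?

Stay with this exon for now, because those mediocre guides may be good nickase partners. Nuclease cutting requires HNH and RuvC, while D10A relies on HNH alone, and a strong partner may also make up for a weaker one.

Combine your guides into every opposite-strand, PAM-out pair up to about 100 bp apart. Include the extended guide, since length alone does not disqualify it. If its G mismatches the target, its prospects are less certain and your own pairs must settle the matter.

Transfect the pairs with eSpCas9(1.1)-D10A in three independent replicates. Run non-targeting and single-guide nickase controls at equal total DNA. Measure transfection near day 3 and lectin staining near day 10, then calculate (lectin-negative fraction − background) / transfected fraction.

Retire a guide only if every pair containing it clearly loses. Repeat the best pairs and sequence across both nicks.

Support for this rescue comes from a few targets in human cells, so let your CHO results decide. If all pairs disappoint, try ordinary or Sniper D10A before changing exons.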